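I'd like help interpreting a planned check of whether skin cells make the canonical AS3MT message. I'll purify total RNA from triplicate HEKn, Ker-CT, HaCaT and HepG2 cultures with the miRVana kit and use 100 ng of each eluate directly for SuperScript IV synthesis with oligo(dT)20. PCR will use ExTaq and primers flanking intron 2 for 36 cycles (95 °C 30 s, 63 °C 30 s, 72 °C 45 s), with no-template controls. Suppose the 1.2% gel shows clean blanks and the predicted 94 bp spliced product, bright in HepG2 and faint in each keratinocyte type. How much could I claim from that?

Primers flanking an intron distinguish templates by size. Spliced cDNA gives 94 bp, whereas genomic DNA gives a product longer by the whole intron. Your eluates may carry some DNA without DNase treatment, but it would yield a larger band or none, so it cannot explain the product you see.

With clean blanks and consistent triplicates, you could claim that all three keratinocyte types make AS3MT RNA with the canonical exon 2 to exon 3 junction. The faint bands suggest considerably less message than in HepG2, although a 36-cycle endpoint gives no fold difference. The claim covers that junction, while establishing the complete canonical message would take amplification across the full coding sequence.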